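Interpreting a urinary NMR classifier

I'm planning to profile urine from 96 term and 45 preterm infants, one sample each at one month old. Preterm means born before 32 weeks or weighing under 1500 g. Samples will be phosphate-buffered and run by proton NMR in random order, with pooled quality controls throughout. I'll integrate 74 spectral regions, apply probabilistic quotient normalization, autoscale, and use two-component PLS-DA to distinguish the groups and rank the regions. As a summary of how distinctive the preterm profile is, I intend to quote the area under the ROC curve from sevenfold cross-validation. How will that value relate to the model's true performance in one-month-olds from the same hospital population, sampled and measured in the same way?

With 74 regions and 141 infants, only 45 of them preterm, it is natural to wonder whether PLS-DA could separate the groups by fitting noise. It can do so in the training data, where even arbitrary labels would give some separation on a scores plot. For that to inflate your cross-validated AUC, however, the labels of the held-out infants would have to influence the model that predicts them.

In your design they do not. You have fixed the model at two components, you use all 74 regions, and the ranking is an output that does not feed back into the fit. Each infant contributes one sample and is predicted by a model built on roughly 121 others. Chance patterns learned from those infants will not carry over to the remaining 20, so arbitrary labels would give a cross-validated AUC scattered around 0.5. Quotient normalization and autoscaling are best computed within each training fold, but neither uses the labels, and doing them beforehand would make a negligible difference at this sample size. Random run order also keeps instrument drift from tracking the groups.

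That leaves two ordinary statistical effects. Each fold trains on six-sevenths of the data, so its model is on average slightly weaker than the final one, probably by roughly 0.01 in AUC. Sampling variation is larger and is governed mainly by the 45 preterm infants. As a rough guide, the standard error would be 0.03 at an AUC of 0.90 and 0.04 at 0.80, giving 95% intervals of about ±0.06 and ±0.08.

Your cross-validated AUC will therefore be an approximately unbiased, perhaps slightly conservative, estimate of performance in new one-month-olds from the same population. You can quote it as planned, with a confidence interval.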